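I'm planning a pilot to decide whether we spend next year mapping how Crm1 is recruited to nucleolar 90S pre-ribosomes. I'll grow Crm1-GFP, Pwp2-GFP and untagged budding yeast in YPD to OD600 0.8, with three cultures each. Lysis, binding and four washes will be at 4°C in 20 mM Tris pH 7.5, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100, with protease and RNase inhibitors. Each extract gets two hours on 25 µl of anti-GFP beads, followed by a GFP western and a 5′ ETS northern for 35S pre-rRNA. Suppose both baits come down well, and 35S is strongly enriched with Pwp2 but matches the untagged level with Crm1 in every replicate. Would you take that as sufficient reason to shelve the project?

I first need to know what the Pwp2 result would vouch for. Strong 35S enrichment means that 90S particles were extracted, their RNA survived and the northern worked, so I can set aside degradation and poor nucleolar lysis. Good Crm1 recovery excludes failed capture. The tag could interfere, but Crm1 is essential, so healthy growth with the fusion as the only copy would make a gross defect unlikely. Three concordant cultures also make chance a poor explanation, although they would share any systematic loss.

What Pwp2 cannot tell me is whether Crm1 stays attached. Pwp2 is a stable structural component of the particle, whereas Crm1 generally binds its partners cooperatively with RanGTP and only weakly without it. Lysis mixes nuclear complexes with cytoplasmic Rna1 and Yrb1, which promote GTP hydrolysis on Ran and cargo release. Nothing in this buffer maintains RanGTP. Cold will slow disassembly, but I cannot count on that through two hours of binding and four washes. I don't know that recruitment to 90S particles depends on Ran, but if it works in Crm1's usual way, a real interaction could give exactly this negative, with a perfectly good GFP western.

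Loss of RanGTP is only one way the contact might fail, though, so I want a check that works whatever the cause. The RNA already on the membrane offers one. Crm1 exports both ribosomal subunits, and reprobing for 20S and 27S would show whether any of their precursors stayed with it. An adaptor protein would be weaker evidence, since it might bind Crm1 without a particle attached.

Argument takes me as far as that control, but cannot choose the remedy if it fails. Limited experimental evidence indicates that the planned buffer can lose every Crm1 association with pre-ribosomes, and that a phosphate and NP-40 formulation recovers them with no Ran added. Whether it does so by preserving RanGTP is untested, and I would not assume it suits other exportins.

My answer is therefore no. I would repeat the three strains with binding and washes in 25 mM sodium phosphate at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, keeping the protease and RNase inhibitors. Enrichment of 35S over the untagged strain would justify continuing, while clear recovery of 20S and 27S without it would justify shelving.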